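Finding few six-sugar stubs after enzymatic trimming of chondroitin sulfate, an analyst might decide that few proteins carried these chains. In fact, nucleic acids in the preparation can stall the enzyme, leaving eight-sugar stubs that the search overlooks.

Poor nanopore output from a blood culture need not mean few microbes, either. Extracts made after host-cell removal can ruin the pores, probably through carried-over impurities. Either shortfall can reflect interference from bystanders rather than a lack of target.

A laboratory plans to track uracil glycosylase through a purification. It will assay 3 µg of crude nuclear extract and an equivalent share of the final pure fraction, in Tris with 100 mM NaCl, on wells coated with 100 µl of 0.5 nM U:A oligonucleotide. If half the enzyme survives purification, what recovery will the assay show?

Only one of the two samples still contains its bystanders, so only that one is liable to suppression. Where nucleic acids hindered the trimming enzyme, nuclear proteins probably obstruct the glycosylase by occupying its substrate. The starting activity will read low, and apparent recovery should exceed half, perhaps even passing 100%.

Crude extract gives weak cleavage on such plates, and still less above roughly 0.5 µg, unless competitor DNA is present. Here, then, extra nucleic acid helps. Assay every fraction and standard with 1 µg/ml herring sperm DNA, which leaves purified enzyme uninhibited, and calculate recovery only from dilutions where activity is proportional to the amount added.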